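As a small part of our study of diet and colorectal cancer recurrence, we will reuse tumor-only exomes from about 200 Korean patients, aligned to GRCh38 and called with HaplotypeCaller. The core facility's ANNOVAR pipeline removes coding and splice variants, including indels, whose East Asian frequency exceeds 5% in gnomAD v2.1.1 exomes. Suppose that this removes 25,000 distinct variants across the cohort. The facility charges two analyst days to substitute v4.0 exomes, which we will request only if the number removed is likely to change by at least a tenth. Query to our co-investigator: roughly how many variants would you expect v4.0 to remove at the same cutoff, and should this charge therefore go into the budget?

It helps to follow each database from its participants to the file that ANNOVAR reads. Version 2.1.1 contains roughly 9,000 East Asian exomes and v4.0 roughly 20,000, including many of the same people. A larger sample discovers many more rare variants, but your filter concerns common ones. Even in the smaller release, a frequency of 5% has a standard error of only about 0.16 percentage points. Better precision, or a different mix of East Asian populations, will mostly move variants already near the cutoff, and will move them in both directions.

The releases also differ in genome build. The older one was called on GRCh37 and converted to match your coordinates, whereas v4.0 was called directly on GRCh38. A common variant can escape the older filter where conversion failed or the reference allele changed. How many common alleles fail to reach the older file at all? To get there, each had to be captured, called, kept through quality control, converted, and written in the same form as your own call. Failure at any step leaves a blank, which your filter treats just like rarity. Similar coding sequence in the two builds would reassure us about only one of those steps.

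Tracing the route shows where alleles can disappear, but it cannot count them. For that we depend on what has been found experimentally when the releases were swapped: with East Asian exomes on GRCh38, the number removed can rise by about a quarter. This is a rule of thumb from little evidence, and it does not identify which step is responsible. A side-by-side annotation of a single chromosome would indicate how well it fits your cohort.

Plan on v4.0 removing somewhere around 30,000 to 34,000 variants, and put the two analyst days into the budget. A change above a tenth is likely, and staying with v2.1.1 risks mistaking common polymorphisms for recurrent mutations.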